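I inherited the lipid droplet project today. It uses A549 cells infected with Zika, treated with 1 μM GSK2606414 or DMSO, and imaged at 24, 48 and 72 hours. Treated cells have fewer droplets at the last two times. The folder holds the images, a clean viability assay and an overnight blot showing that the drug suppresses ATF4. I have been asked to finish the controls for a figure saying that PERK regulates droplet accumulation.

The droplets change late, but my only validation is early. That matters because in this system I should expect the drug to lower IRE1α phosphorylation partially at 48 and 72 hours, while leaving it alone at 24. Repeating the overnight blot would miss that entirely.

My priority is therefore to read both sensors at all three imaging times. I need mock and infected lysates, each with drug and DMSO, plus thapsigargin controls treated both ways. I will probe PERK, phospho-IRE1α, total IRE1α and actin throughout. I will add phosphorylated and total eIF2α, and check ATF6 cleavage before saying anything about that arm.

For each phosphorylated protein, I will divide its signal by its total to get R, then calculate percent inhibition as 100 × (1 − R with drug / R with DMSO). I need at least three independent experiments and a paired test on log ratios at each time. I should graph total IRE1α too, since its loss would inflate R.

Could I get by with ATF4, CHOP and an XBP1 PCR? Those only help when the infected DMSO cells show them. ATF4 will probably be gone by 48 hours, and the others fade after the first day even though the sensors stay phosphorylated. Nor will I treat leftover phospho-eIF2α as drug failure, because other kinases probably contribute. Loss of the slow PERK band is my criterion.

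If phospho-IRE1α drops, I will titrate at 48 hours and read both sensors, though I doubt any dose will separate them. Failing that, the legend will say both were affected, and I will image droplets after PERK knockdown. The evidence behind my expectation is slim, and these blots cannot distinguish crosstalk from off-target inhibition.

Each time gets its own conclusion. Even the unchanged droplets at 24 hours cannot rule PERK out, since another arm might cover for it.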